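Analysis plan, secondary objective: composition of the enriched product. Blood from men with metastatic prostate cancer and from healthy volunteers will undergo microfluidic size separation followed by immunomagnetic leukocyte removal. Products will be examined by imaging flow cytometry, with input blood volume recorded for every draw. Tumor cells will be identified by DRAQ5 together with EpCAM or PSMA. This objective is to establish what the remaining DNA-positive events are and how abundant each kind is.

Bare nuclei may substantially outnumber erythroblasts and lack surface antigens, so antibodies alone could leave half the background unidentified. We will therefore include fluorescent concanavalin A, thresholded against isolated nuclei and intact cells. Lectin-positive events negative for CD45/CD16, glycophorin A and CD41 will count as bare nuclei, with absent cytoplasm verified in brightfield. Leukocytes, erythroblasts and megakaryocytes will require, respectively, only CD45/CD16, only glycophorin A, or only continuous CD41 with matching morphology. Each class will be reported per milliliter and as a background fraction. Combined coverage well below 90% will prompt a staining review.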